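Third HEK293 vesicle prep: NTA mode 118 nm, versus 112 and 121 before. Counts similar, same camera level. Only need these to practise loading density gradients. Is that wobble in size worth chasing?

No, that wobble isn't worth chasing. Modes of 112, 118 and 121 nm all sit within about 4% of their average, and you could easily see that much variation by measuring one prep three times. The mode is a fairly jumpy statistic, because a small change in the shape of the histogram moves its peak. With similar counts at the same camera level, your preps look consistent, and they are more than good enough for gradient practice.

Go ahead and load them. If you want to compare your technique between runs, pool the three preps and split them into equal aliquots so that every gradient starts with the same material. It also helps to pour a trial gradient with a little phenol red in alternate layers, since you can see straight away whether your interfaces are staying sharp.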